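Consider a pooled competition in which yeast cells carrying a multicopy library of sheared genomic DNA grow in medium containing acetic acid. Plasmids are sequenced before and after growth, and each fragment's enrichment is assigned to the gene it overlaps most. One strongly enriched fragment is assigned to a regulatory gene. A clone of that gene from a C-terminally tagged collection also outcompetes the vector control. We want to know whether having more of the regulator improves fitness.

Enrichment measures the effect of whatever a plasmid actually encodes. Shearing ignores gene boundaries, and ribosomes ignore cloning boundaries. A fragment retaining the first k of a protein's N codons therefore yields k native residues followed by t foreign ones, up to the first in-frame stop. The tagged clone yields N native residues plus a tag.

Each plasmid then differs from empty vector in two ways: it supplies more protein, and that protein has a changed end. Their agreement cannot separate these causes, even when k nearly equals N.

Two steps follow. First, sequence both junctions and translate across them to find the N − k residues lost and t gained, if any. Second, and decisively, raise dosage alone. Put the complete, untagged wild-type gene, with native promoter and 3′ UTR, in the library vector. Compete it alongside the fragment, tagged clone and empty vector in the same medium.

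A comparable advantage supports dosage. Otherwise, claim a benefit only for the constructs that worked, and compare their endings with regulatory sequences held constant.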